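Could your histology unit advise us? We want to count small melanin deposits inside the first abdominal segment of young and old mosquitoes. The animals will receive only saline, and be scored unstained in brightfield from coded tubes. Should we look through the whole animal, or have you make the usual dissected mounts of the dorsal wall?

Scorer bias would be the common worry, but coding the tubes deals with that.

Cutting so near the thorax does recall another problem, in which damaged tissue absorbs a label and masks its surroundings. Torn flight muscle does this with CM-DiI, so labelled haemocytes in this segment should be counted in intact mosquitoes. That requires a dye for the fibres to absorb, and your animals will contain none.

Choose the dissected mounts, since a thin specimen transmits light better and makes small dark deposits easier to resolve. We'll detach the abdomen, remove the gut and adhering muscle, and mount the dorsal wall flat for you to count within the segment's borders.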